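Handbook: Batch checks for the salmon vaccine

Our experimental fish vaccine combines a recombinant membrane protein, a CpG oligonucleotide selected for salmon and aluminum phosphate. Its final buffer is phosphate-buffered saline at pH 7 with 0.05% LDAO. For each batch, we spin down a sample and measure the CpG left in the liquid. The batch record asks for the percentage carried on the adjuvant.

Recording all missing CpG as adsorbed may count material that LDAO apparently precipitates, even in clear, neutral saline.

1. Suspect detergent when depletion is partial, because this negative adjuvant should bind little CpG.
2. Process aluminum-free CpG with and without LDAO, because a buffer-matched control can lose CpG too. Reports conflict, so our oligonucleotide needs its own test.
3. Divide the supernatant concentration with LDAO by that without, to isolate the detergent's effect.
4. Record 100 × (1 − sample/control) only if recovery is complete. Otherwise, lower LDAO and repeat, because the two losses are indistinguishable.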